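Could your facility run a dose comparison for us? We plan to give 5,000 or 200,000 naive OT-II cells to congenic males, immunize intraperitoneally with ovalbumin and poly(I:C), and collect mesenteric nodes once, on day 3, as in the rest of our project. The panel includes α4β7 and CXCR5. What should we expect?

A single harvest from an unfolding response can mislead, because groups that separate early may come together again. That requires a delay between the effect and the measurement. In this system, waiting until day 5 lets the α4β7+ fractions converge, making transfer size look unimportant. You, however, are collecting on day 3, while the difference is present, and on the day your project uses. One harvest will do.

Expect a higher α4β7+ fraction with 200,000 cells than with 5,000. Competition for dendritic cells would suggest a lower one, and the reason for the increase is unknown. Expect no detectable difference in CXCR5+ frequency.

Send the nodes as planned. We will gate on donor cells and report the high-dose percentage minus the low-dose percentage for each marker, with confidence intervals.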